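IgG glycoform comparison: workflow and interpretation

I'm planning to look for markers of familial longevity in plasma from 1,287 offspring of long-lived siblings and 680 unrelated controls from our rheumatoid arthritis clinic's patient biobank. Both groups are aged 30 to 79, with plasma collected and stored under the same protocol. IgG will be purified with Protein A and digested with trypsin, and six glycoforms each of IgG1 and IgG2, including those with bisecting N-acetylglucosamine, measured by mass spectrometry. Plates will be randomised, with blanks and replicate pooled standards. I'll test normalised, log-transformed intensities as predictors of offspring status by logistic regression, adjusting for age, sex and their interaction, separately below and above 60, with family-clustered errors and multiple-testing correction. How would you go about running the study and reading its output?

Before running any plates, I would ask what separates your groups besides familial longevity. Storage is matched and plate effects are randomised, but your controls come from a rheumatoid arthritis clinic's patient biobank, while the offspring were selected by family history. Rheumatoid arthritis is a classic cause of reduced IgG galactosylation, raising G0 forms at the expense of G1 and G2. The shift tracks disease activity and can resemble many years of ageing, so it is likely to match or exceed any subtle longevity effect. Treatment can partly reverse it, but cannot be assumed to restore normal profiles.

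That difference will not cancel. Age and sex adjustment, splitting at 60 and clustered errors all leave it intact, while your large sample estimates the bias more precisely. Nor can you adjust for diagnosis when it almost perfectly coincides with group, and CRP captures only part of its effect. The bisected forms are not a safe exception, because they also vary in galactosylation, and normalising to a total makes changes in abundant glycoforms shift the others.

As designed, I expect offspring to show fewer agalactosylated and more galactosylated IgG1 and IgG2 glycoforms, probably highly significantly and in both age bands. This will look like youthful glycosylation, but will mainly reflect arthritis and its treatment in the controls, with no way to isolate a longevity component.

I would replace the controls with the offspring's partners or population participants of similar age and sex, with matched sample handling and identical exclusions for inflammatory disease and immunomodulatory drugs. Keep your laboratory workflow and regression, add smoking, BMI and CRP in sensitivity analyses, and examine galactosylation and bisection as separate derived traits. The clinic samples can serve as a disease comparison group. Treat only differences that hold against the new controls as candidate longevity markers.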